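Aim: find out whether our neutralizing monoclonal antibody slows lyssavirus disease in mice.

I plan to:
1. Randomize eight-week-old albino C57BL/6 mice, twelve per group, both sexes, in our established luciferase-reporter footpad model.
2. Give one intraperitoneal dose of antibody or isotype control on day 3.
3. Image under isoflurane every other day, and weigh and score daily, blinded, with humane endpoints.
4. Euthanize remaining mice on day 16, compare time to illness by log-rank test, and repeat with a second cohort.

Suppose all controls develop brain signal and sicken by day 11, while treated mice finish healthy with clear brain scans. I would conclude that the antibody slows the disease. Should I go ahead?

I first want to know what a clear brain scan can mean here. Luciferase imaging needs substrate to reach infected tissue and light to escape it. Dark fur and skin would absorb much of that light, but these mice are albino. The skull still attenuates the signal, so a small infection could go unseen. However, brain signal in every control would show that imaging detects progressing disease, and your main endpoint is illness, scored independently of light. That also answers the worry that the virus might lose its reporter, since it would still make mice sick.

Next I wonder about delivery. Antibody crosses the intact blood-brain barrier poorly, and by day 3 the virus may already be inside nerves. That could make the treatment fail, but it could not manufacture the benefit you describe. It leaves open whether the antibody acts peripherally or within the nervous system, which your conclusion does not specify. Repeated isoflurane or a nonspecific immunoglobulin effect might alter disease, but both groups share the anaesthesia schedule, and the isotype control covers the injection.

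The day 16 cutoff deserves the most thought. Lyssavirus incubation can be prolonged, and treated mice might sicken later as antibody wanes, although findings on such late relapse are mixed. That would undermine a claim of cure or clearance. You claim only slowing, though, and staying healthy at least five days beyond the last control's onset is a delay whatever happens afterwards. The log-rank test properly treats those animals as censored, and such complete separation would be convincing with twelve per group.

I would go ahead as planned. I am confident that the result you describe, repeated in the second cohort, would carry little risk of misleading you about whether the antibody slows disease in this model.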